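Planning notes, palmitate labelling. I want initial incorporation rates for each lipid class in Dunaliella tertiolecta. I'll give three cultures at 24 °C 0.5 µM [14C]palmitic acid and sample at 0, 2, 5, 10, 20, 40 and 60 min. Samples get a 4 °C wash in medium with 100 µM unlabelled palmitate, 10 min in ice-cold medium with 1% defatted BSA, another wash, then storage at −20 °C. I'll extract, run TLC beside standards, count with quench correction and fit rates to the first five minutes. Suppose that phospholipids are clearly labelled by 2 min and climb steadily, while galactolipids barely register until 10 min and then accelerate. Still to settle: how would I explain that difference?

The washes last longer than the shortest pulses, so continued incorporation deserves consideration. Cooling from 24 °C to near zero should slow the enzymes roughly five- to tenfold, making ten cold minutes equivalent to one or two warm ones if substrate remained available. However, the 200-fold excess of unlabelled palmitate dilutes the remaining tracer, and BSA strips accessible fatty acid, leaving mainly a small internal pool to react. Any residual incorporation would add a similar offset to each sample, which the zero-time sample helps to reveal. It could raise the 2 min phospholipid value somewhat, but could not generate a steady climb or a galactolipid acceleration after 10 min.

Another possibility is that galactolipids are labelled directly but too slowly to detect at first. That would give a shallow straight line, whereas the supposed curve bends upwards. Acceleration indicates that the pool feeding galactolipids is itself becoming more radioactive with time.

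External palmitate is activated to acyl-CoA outside the plastid, where it has immediate access to phospholipid synthesis and acyl exchange. Galactolipids are assembled in the chloroplast envelope, largely from fatty acids made within the plastid, so the label must pass through intermediate pools and be imported before it appears in them. A precursor whose labelling rises roughly linearly gives a product whose labelling initially rises roughly quadratically, matching the pattern described.

The likeliest explanation is therefore rapid, direct incorporation into extraplastidic phospholipids, followed by slower transfer of labelled acyl groups or diacylglycerol to chloroplast galactolipids. Phospholipids are plausible donors, although the kinetics alone do not distinguish them from the betaine lipid DGTS or another slowly filling intermediate. A pulse followed by an unlabelled chase at 24 °C would test this, since the donor should lose label as galactolipids gain it. The five-minute fit is suitable for phospholipids, while galactolipids should be reported with a near-zero initial labelling rate, a lag and a later slope, without implying that their synthesis is slow.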